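Disabling something often leaves a fraction of its activity, and abundance or a sensitive response can turn that fraction into a large effect. An edit at the beginning of a gene, for example, may still allow some protein, probably made from a later starting point. Calling that protein dispensable because the mutant looks normal is then premature.

Similarly, an enzyme that interconverts sugars may not be fully removed by filtration, since traces probably cross the membrane. These would keep refilling the one sugar that a second enzyme consumes, which may explain why it can appear to consume several. Both errors begin with an unverified absence.

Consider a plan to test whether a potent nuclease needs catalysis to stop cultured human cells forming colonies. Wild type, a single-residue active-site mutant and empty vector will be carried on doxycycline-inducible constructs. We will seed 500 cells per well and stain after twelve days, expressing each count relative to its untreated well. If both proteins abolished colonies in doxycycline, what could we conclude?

The mutant, like the edited gene, is damaged but present. The untreated well, like the filtrate, may contain a trace of enzyme that acts repeatedly. Induction could lift a weak mutant past the threshold for arrest, while normalisation would conceal any harm done by uninduced wild type. We might wrongly announce a noncatalytic function.

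Equal inhibition would leave the question open. In yeast, a potent Rho-modifying glycosyltransferase behind GAL1 can inhibit growth on repressing glucose, where its mutant grows, although both stop growth on galactose. Leak and residual catalysis are the likely explanations. To see whether this carries over, compare raw colony counts without doxycycline across independently made lines, using vector as the reference. A deficit confined to wild type would support catalytic dependence. If both are healthy there, titrate doxycycline, confirm similar protein levels, and look for a dose at which only the mutant forms colonies.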